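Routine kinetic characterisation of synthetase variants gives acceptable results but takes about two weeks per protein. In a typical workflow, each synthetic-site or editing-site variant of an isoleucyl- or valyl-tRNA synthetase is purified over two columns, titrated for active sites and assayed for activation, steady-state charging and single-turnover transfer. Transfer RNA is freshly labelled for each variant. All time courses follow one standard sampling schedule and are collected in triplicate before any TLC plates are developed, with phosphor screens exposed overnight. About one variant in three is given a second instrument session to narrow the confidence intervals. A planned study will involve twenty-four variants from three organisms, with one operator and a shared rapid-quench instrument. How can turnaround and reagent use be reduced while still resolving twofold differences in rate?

The biggest saving is to develop one pilot time course before collecting replicates. Take about six widely spaced points, expose for an hour or so, then place eight to ten points between roughly 0.2 and five half-lives for transfer, or within the linear phase for steady-state assays. Poorly placed points probably explain many of your second sessions. In IleRS, changing the conserved editing-site aspartate to alanine can slow synthesis despite its distance from the synthetic site, so let those pilots cover rates from wild type to about fivefold slower.

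Set a stopping rule beforehand. With 15% scatter between runs, three independent measurements comfortably resolve twofold, and duplicates usually suffice against a well-replicated wild type. Repeat only when the confidence interval leaves the conclusion open.

Work in batches of six to eight by organism, each with its wild type. Purify in parallel by a single affinity step, once wild type and an editing-deficient variant have matched their two-column preparations. Keep active-site titration, because errors there feed directly into kcat. Label one lot of each tRNA per batch, use the aliquots within about two weeks and check the charging plateau each assay day.

Run activation and charging in small volumes with a multichannel pipette. Reserve rapid quench for synthetic-site variants, those with altered charging and a few representative editing-site variants, grouped into booked days. Include any such IleRS aspartate mutant from each organism, since unchanged transfer in one orthologue may not hold in another. If transfer itself is the question, measure every variant, since steady-state charging can hide a slower chemical step.

Two to three weeks per batch is a reasonable target. Confirm your key findings with independent protein preparations.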